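A stray cell can sit on top of a perfectly sealed epithelial sheet. Add a reporter from above, and that cell may light up. In a flattened image you would score a delivery to the sheet, and only a side view would show you otherwise.

Now take simulated calcium at a lipid membrane. An ion touching a lipid and an ion wrapped in water can lie at the same depth, so a depth profile lumps them together. You have to count direct contacts. In both cases, being nearby passes for belonging.

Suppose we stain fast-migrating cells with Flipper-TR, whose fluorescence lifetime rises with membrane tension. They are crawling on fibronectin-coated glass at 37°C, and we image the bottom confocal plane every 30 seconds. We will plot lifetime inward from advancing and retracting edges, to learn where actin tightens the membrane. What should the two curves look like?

We are treating everything in one slice as one surface. But a measurement with limited resolution credits its target with whatever lies alongside. Our epithelial sheet is the adhered membrane, and our stray cell is probably the free membrane curving upward at the outline.

The analogy can't tell you which way that moves the lifetime. You need to know that, on glass, adhered membrane reads about 0.25 ns shorter than free membrane. Both curves should therefore start high, and you could wrongly call the retracting edge tense.

That rim is 1–2 µm wide and needs no actin dynamics. Beyond it, expect a low plateau behind the retracting edge, and a roughly linear decline over about 10 µm behind the advancing one. The long decline is your evidence for protrusive tension. Since we can't sort these membranes one by one, as we could cells or ions, profile actin-arrested cells of matching shape and subtract their curve at each distance.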